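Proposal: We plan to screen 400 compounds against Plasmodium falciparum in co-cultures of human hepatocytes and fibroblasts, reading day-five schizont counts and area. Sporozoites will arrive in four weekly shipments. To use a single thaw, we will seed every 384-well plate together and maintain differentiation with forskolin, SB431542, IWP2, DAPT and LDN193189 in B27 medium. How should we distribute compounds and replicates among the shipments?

Review: The whole calendar rests on a preservation formula, and assumes that keeping a host in character keeps it fit for infection. Those are separate properties. A formula that pushes several pathways at once can retain the familiar signs of health while creating conditions in which a parasite fares badly.

In week-old hepatocyte monocultures, your five compounds bring no improvement over B27 medium and probably reduce schizont number and size. The reason has not been established, and fibroblasts could change the outcome, so for co-cultures this is a suspicion. If it holds, control counts will be low and noisy, and you could spend all four shipments on plates that miss partial inhibitors, however you arrange the replicates.

Give the first shipment to choosing the medium. Three of the five compounds help the parasite when given alone, but neither that nor good differentiation makes the full set a good choice, so admit additives one by one on schizont data. Run B27 base and the cocktail beside single additions of 10 µM SB431542, 5 µM DAPT and 0.5 µM IWP2, all replaced daily. In monocultures, the first mainly aids counts, the second counts and size, and the third size. Retain a mixture only if it exceeds both the base and its best constituent. Confirm the choice over three independent infections, ordering more shipments as needed, and then set screening replicates from the variation in that medium.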